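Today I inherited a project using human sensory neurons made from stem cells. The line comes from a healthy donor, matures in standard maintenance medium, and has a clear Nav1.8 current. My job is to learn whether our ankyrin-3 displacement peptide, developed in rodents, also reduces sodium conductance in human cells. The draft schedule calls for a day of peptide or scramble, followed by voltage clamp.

Nothing in this schedule sensitizes the neurons. In rodent cells, displacing ankyrin-3 lowers conductance after stimulation or injury but not at rest, so I could mistake a resting negative for a species difference. After 24 hours of peptide, I will apply 250 µM 8-Br-cAMP for 30 minutes at 37°C and patch immediately, comparing tetrodotoxin-resistant conductance with equally stimulated scramble. Transfer to human cells is uncertain, so I will pilot both states. Unless stimulation raises conductance in my scramble controls, I cannot call the peptide inactive.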